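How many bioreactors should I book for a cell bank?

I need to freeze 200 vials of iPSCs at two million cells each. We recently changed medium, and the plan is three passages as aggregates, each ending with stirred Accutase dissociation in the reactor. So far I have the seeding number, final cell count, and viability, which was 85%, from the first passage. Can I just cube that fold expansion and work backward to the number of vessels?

Best answer: Measure harvest recovery before extrapolating. Your fold expansion combines growth with the fraction collected, and a new medium can cut that fraction to around half. Your 85% cannot exclude this, because destroyed cells go uncounted. Growth may also fade in subsequent passages, which would make cubing badly optimistic.

Run a spare reactor in each medium. With all aggregates suspended, remove 3 mL and note the remaining volume. Pellet the sample and give it 20 minutes in 1 mL Accutase at 37°C, flicking every five minutes and pipetting only at the end. Average three counts and divide by three to undo the concentration. Multiply by the remaining volume, then divide your total reactor harvest by this number. That is your recovery.

If it falls far below your old medium's usual values at equal enzyme time, shear is a better suspect than overdigestion, although this is unproven. Test slower stirring or dissociation outside the reactor.

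Book vessels once recovery, expansion, and morphology hold over three consecutive passages. If the bank cannot wait, use the old medium.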